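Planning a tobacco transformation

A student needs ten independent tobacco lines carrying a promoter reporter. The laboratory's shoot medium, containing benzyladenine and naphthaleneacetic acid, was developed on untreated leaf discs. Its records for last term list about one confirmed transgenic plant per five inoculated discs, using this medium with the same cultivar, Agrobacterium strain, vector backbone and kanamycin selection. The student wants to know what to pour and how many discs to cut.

The student should pour the usual medium. A recipe developed on untreated tissue sometimes fails after inoculation and selection, leaving transformed callus that never makes shoots. In that event, one compares different auxins at closely spaced doses on inoculated explants. Here, however, last term's plants show that transformed cells of this cultivar regenerate under these very conditions. A hormone screen would spend months on a settled question.

The number of discs follows from the recorded yield. Ten lines at one per five discs require fifty discs on average, so cutting about a hundred allows for chance and contamination. Divide them between two inoculation batches. Co-cultivate as usual, wash, and move them to shoot medium containing kanamycin and the usual antibiotic against Agrobacterium. Include uninoculated discs with and without kanamycin to check selection and tissue health.

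Transfer every two weeks, and take only one shoot per disc so that the lines are independent. Root the shoots under selection and confirm the transgene before studying reporter expression.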